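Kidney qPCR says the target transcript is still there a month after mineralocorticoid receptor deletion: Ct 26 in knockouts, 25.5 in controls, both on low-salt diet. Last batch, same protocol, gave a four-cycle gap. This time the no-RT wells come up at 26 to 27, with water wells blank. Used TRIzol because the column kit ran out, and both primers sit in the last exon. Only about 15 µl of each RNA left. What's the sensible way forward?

DNase-treat the RNA you have and repeat the RT, because this is almost certainly genomic DNA. TRIzol often carries some over, and primers within one exon amplify it readily. No-RT Cts of 26 to 27 mean DNA could supply half to all of the knockout signal, while the blank water wells argue against contaminated PCR reagents. This run can't tell you whether the target fell, and the background is too close to subtract.

Try this on one control and one knockout first:

- Measure the concentration and take about 5 µl, up to 1 µg, keeping the rest at −80°C.
- Use an RT kit with a built-in DNA removal step, which avoids cleanup losses. Otherwise, use 1 unit of amplification-grade DNase I in 10 µl for 15 minutes at room temperature, then add 1 µl of 25 mM EDTA and heat at 65°C for 10 minutes. Add the EDTA before heating, since hot magnesium fragments RNA.
- Split each sample into matched RT and no-RT reactions, and run both target and reference gene. You want no-RT wells blank or at least five cycles later, which puts DNA at about 3% or less.

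If the gene has introns, also order primers spanning an exon junction or flanking a long intron. These could rescue your existing cDNA without using any RNA. If no-RT signal survives a second digestion, suspect amplicon carryover into the samples, which the new primers would also sidestep. The fallback is re-extracting any frozen kidney with on-column DNase.

Compare your control Cts with the last batch too, after normalising, because 25.5 is barely clear of the DNA background. If the gap stays small once the no-RT wells are clean, check renin or aldosterone in controls to confirm that the low-salt diet worked, and check deletion with an assay within the receptor's floxed exon.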